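Someone titrating a vaccine vector would naturally assume that infected cells look damaged. Yet some cell lines support a mild Newcastle disease vector while barely changing in appearance. Infected wells are then scored as clean, and the titre comes out too low.

The general difficulty is that the observer records a consequence which the process doesn't always have. Whatever lacks that consequence is missed.

**Exercise**

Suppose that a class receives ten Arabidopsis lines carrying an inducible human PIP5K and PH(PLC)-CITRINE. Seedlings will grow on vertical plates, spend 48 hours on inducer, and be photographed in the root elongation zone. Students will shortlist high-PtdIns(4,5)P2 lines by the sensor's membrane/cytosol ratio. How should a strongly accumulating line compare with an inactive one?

**Solution**

Lipid accumulation stands where infection stood, and sensor relocation stands where visible damage stood. If the lipid forms without attracting the sensor, a strong line will be marked inactive. The analogy only raises that possibility, but it is a known behaviour of this sensor in these roots. The cause is unresolved: native proteins may take up the lipid first, or it may turn over too quickly.

Expect that the two lines may look identical, with cytosolic fluorescence even where PtdIns(4,5)P2 has risen massively. Make the shortlist from lipid measurements on all ten. Label at least three induced and three mock samples per line, and of the parent, with 10 µCi of ³²P-orthophosphate each for about 20 hours. After thin-layer chromatography, strong lines should show more PtdInsP2 and less PtdInsP. Students can gather supporting evidence with PH(FAPP1), a PtdIns4P sensor that leaves the plasma membrane when the kinase is active.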